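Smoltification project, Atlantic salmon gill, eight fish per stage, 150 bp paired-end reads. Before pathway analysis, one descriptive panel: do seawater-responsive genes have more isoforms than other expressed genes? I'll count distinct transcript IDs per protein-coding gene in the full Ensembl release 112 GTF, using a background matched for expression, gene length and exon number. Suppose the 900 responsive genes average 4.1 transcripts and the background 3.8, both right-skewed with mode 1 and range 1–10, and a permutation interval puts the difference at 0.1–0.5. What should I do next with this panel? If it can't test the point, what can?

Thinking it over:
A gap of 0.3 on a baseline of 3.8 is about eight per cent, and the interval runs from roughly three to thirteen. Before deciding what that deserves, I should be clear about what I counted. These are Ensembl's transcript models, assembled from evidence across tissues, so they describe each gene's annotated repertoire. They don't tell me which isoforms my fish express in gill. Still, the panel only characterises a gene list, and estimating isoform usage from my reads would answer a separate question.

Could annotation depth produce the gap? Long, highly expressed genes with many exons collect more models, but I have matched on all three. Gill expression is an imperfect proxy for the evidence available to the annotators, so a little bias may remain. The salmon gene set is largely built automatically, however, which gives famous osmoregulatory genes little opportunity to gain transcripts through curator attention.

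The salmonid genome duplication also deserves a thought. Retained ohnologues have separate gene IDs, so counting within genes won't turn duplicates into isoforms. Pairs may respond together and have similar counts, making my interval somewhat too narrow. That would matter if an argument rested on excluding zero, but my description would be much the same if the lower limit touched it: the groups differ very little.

But why do both groups stop at exactly ten? With a mode of one and a mean near four, 900 genes should give a tail that thins out through a few much higher counts. A shared, round maximum suggests that the annotation may limit how many models it keeps. If so, ten means ten or more, both means are too low, and the richer group probably loses more. Neither matching nor permutation restores omitted transcripts.

Before reporting the gap, I'll tabulate transcripts per gene across the whole unfiltered GTF. If it also ends abruptly at ten, I'll label that bin as possibly including higher counts and give each group's fraction in it. Means will exclude those genes from both groups and be described as applying only below the ceiling. I'll run a rank comparison both without them and with them tied at the top, and say so if the conclusion changes. All the genes can still go into the pathway analysis.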